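Dear student,

A physiologist would naturally trust the anaesthetic that gives the cleanest recording. Yet in mice with degenerating retinas, urethane makes the retina's spontaneous rhythm both sharper and slower. Nobody knows why, but the tidy trace describes a drugged eye.

Microscopists meet something similar in fly pupae. One fluorescent tag for the cell's actin skeleton slows migrating fat cells, probably by stabilizing the filaments it reveals. The mechanisms need have nothing in common. In each case, the means of observation changes every subject, controls included. Now consider your proposal.

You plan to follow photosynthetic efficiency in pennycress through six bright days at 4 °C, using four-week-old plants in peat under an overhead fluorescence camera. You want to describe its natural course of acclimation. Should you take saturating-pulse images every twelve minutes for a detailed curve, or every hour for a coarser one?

Your plants, too, can be observed only by doing something to them. The flash is your anaesthetic or tag, and photosynthesis the activity it may disturb. The smoother curve could therefore run too low, making pennycress seem poor at acclimating. Those other researchers can swap reagents, whereas you need the flash and must ration it.

Choose the hourly schedule. Arabidopsis in bright cold can be substantially inhibited by more frequent measurement, although the extra light is trivial. That rests on limited observation, and I only suspect it of pennycress. Keep some plants for predawn readings alone, comparing Fv/Fm daily and ΦPSII at the end, and go beyond 60 minutes if the hourly group does worse. Should you darken the plants to let quenching relax, stop at about two minutes, because longer spells may themselves cause stress.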